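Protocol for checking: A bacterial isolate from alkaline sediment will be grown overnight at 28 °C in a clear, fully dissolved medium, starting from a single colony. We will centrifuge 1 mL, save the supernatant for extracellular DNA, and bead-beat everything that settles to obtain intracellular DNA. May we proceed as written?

Comments: Lysing everything that settles can be costly when it includes foreign solids, which may bind released material or shelter cells. With sediment samples, this can forfeit more DNA than the attached bacteria contribute. The mechanism is uncertain and labs' results are mixed, so each environmental matrix needs checking with whole-cell spikes to see whether its solids should stay out.

That loss requires matrix in the bead tube, however. This organism came from sediment, but a colony grown in dissolved medium brings no grains with it. The pellet already consists of separated cells, so proceed:

1. Spin the culture at 10,000×g and draw off the supernatant.
2. Purify extracellular DNA from that liquid without lysis.
3. Resuspend the entire pellet in the kit's lysis buffer.
4. Bead-beat and purify as usual.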